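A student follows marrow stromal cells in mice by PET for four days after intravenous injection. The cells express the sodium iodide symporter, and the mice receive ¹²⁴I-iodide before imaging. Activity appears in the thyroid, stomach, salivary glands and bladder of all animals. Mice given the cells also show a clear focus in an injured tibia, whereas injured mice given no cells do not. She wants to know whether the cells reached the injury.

Question 1: When does bone activity falsely suggest homing?

Answer: It does so when cells preloaded with a radiometal such as ⁸⁹Zr die and release it into bone. Deferoxamine, given beforehand and throughout imaging, largely prevents that.

Question 2: Does that apply here?

Answer: No. These cells carry no radiometal. They take up iodide through a reporter, and iodide does not accumulate in bone mineral, so a chelator adds nothing.

Question 3: How should she proceed?

Answer: She should compare tibial uptake with the no-cell controls as usual. The excess supports arrival of reporter-expressing cells.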